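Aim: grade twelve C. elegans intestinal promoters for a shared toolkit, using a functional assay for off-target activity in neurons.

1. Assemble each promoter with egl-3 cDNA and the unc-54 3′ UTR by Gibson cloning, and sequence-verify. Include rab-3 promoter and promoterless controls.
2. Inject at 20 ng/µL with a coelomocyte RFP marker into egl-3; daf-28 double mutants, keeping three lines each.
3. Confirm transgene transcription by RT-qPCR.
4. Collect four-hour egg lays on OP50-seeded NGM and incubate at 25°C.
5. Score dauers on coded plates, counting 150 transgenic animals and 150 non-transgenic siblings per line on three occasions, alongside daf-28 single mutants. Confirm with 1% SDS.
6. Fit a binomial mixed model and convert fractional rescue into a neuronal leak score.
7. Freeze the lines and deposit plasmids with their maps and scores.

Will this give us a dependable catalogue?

The score assumes that rescue can only come from EGL-3 made in neurons, so I am looking for other ways these constructs could change dauer formation. The coelomocyte marker and plasmid backbone could contribute stray expression within an array, but the promoterless control should expose much of that. The unc-54 3′ UTR can favour background expression in posterior gut, which matters only if gut expression affects the phenotype. Temperature, food and crowding are shared with non-transgenic siblings, and SDS merely confirms dauers already scored.

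That leaves the cargo. EGL-3 is a proprotein convertase that processes secreted peptides, including some insulin-like precursors. The intestine is itself an endocrine tissue that makes insulin-like peptides, and all twelve promoters are meant to express strongly enough there to be useful. Intestinal EGL-3 could therefore mature peptides that travel through the body cavity and act on DAF-2, suppressing dauer without any neuronal expression, though labs testing convertase rescue from the gut have had mixed results. Processing antagonistic peptides could instead conceal real leak. The daf-28 background makes the animals especially sensitive to either shift.

I don't see a control that separates these possibilities. The rab-3 construct shows that neuronal expression can rescue, but cannot show that intestinal expression does not. Whole-worm RT-qPCR confirms transcription without locating it. A strong, perfectly specific gut promoter could thus receive the worst leak score, reproducibly across all three lines, and that label would follow the plasmid into other laboratories.

I would not deposit these scores as planned. My one change is to base the grades on a readout that stays in the expressing cell, using each promoter to drive Cre with a neuron-restricted, recombination-dependent fluorescent reporter, and retaining the rab-3 and promoterless controls. That remains a sensitive functional test and also identifies the affected neurons. I am unsure how efficiently EGL-3 would mature and work in the gut, but I am quite confident that the present assay risks confusing intended intestinal activity with neuronal leak.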